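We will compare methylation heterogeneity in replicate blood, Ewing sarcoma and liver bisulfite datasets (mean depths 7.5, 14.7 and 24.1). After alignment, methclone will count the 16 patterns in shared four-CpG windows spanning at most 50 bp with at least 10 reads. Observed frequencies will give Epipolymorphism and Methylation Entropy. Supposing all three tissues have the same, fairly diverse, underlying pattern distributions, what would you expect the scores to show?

Both scores use observed pattern frequencies, and small samples miss rare patterns, biasing diversity downwards. The question is whether the 10-read threshold evens this out. It does not, because it only sets a floor. Qualifying blood windows will mostly sit just above 10 reads, while the same windows in liver will often have 20 or more. With 16 possible patterns and a diverse distribution, that difference matters.

Expected Epipolymorphism is the true value multiplied by (1 − 1/n) for n reads, so it runs 10% low at 10 reads and 4% low at 25. Entropy is generally more affected, since 10 reads can show at most 3.3 of the possible 4 bits. Replicates will reproduce this bias, so each shared window should be downsampled to the same read count across samples before comparison.

As planned, the scores should rank liver highest, Ewing sarcoma intermediate and blood lowest, especially for Methylation Entropy, even though the underlying heterogeneity is identical.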